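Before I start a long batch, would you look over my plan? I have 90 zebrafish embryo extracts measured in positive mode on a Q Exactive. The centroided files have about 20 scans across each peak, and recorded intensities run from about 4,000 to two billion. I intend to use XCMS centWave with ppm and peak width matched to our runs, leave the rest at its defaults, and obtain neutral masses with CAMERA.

Most people would set ppm and peak width and keep the other defaults, and that is right here. The default prefilter, which requires three scans at an intensity of 100 or more, causes trouble when real adducts fall below that level, as they can in centroided TripleTOF data. CAMERA then lacks the second ion it needs. Your smallest signals are around 4,000 and your peaks are well sampled, so that threshold costs you nothing. Run the batch as planned, and spot-check the masses of a few known metabolites as usual.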